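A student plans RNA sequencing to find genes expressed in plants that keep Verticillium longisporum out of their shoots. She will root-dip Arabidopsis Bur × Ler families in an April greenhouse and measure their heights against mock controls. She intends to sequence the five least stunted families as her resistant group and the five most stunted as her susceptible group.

1. What would a hasty gene list get wrong? Its "resistance genes" could come from the more colonised group, because in spring the less stunted families of this cross tend to hold more fungus.

2. Why would they? Slow families are both more stunted and less colonised, so developmental timing is the likeliest connection.

3. How should she choose instead? She should separately record relative height, mock days to maturity, and the percentage of shoot tips growing fungus on agar when the first siliques mature, then form her groups by that percentage.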